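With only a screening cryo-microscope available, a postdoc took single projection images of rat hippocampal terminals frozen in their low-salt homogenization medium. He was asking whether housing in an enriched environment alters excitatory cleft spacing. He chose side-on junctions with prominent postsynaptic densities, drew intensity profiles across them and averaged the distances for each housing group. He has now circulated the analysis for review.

Split the junctions by whether the postsynaptic membrane closes on itself, and compare housing groups using the sealed ones, which should lie near intact spacing. Loose-ended patches can sit some 9 nm farther out, an excess of about 30%, however prominent their densities. Unequal numbers of them could imitate a housing effect. Projections can hide an opening, so take tilted views and leave doubtful cases unassigned. This pattern is still provisional: test open against sealed within each rat, and check sealed widths against intact synapses measured the same way.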